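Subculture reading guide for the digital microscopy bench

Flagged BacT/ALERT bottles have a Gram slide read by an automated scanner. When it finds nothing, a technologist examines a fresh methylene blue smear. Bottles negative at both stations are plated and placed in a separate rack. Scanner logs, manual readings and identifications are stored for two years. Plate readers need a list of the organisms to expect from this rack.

1. Join the unedited scanner calls to manual readings and identifications, omitting controls. Later corrections conceal misses.

2. Tally each organism group as scanner-detected (G), detected only manually (W) or undetected (M). List Candida albicans separately so that pooling cannot hide it.

3. Compute W/(W+M) for rescue and M/(G+W+M) for escape from both stations. Keep these rates specific to each group, because they can differ enough to overturn the ordinary frequency ranking.

4. Rank the list by each group's share of all M. Copying the general isolate ranking would favour staphylococci, which are usually spotted before reaching this rack. For a changed patient population, multiply prevalence by escape rate and rescale to total one.

5. Verify that rescued, undetected and no-growth cultures account for every eligible scanner negative. Add years if confidence intervals leave the order unsettled.

6. Meanwhile, inspect plates for yeasts. They can make up around half of the growth after negative Gram and Wayson smears, but that figure is tentative and this equipment needs its own.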